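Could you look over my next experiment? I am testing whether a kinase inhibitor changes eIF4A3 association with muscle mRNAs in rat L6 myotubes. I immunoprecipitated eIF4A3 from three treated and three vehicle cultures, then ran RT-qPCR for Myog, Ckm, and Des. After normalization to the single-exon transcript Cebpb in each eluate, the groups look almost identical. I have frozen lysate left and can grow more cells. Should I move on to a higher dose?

Repeat the present dose with a matched IgG pulldown for every lysate, and use that as each amplicon's background. Intronless mRNAs can carry some eIF4A3. If your drug halved recovery of both Myog and Cebpb, their ratio would hide the change entirely.

1. Reserve input from each culture, then split the remainder between equal amounts of anti-eIF4A3 and IgG.
2. Assay all four transcripts and a histone mRNA in every fraction, including no-RT wells.
3. Compute percent input = 100 × (input volume / lysate volume per pulldown) × 2^(Cq_input − Cq_IP). Use each culture's own input, since the drug may alter expression.
4. Divide specific recovery by IgG recovery, amplicon by amplicon, and compare log ratios between treatments. Show both recoveries, because very low IgG values make ratios erratic.
5. Knock down eIF4A3, confirm the protein loss, and check that recovery drops. IgG cannot expose antibody cross-reactivity.

The crosslinking evidence comes from human cells, and some intronless messages look negative in other labs' assays, so Cebpb may prove harmless. Trust it as a negative only if it sits near IgG and does not respond to knockdown.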